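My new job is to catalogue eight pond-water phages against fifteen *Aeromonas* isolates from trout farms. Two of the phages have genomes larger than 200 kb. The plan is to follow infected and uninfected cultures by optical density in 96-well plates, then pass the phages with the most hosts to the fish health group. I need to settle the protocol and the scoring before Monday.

The choice that matters most is where I stop integrating. The standard virulence index ends at the control's entry into stationary phase, and some jumbo phages of *Pseudomonas aeruginosa* only lyse cultures after that. A broadly active phage can therefore come last. I can't assume that my large *Aeromonas* phages behave alike, but scoring two endpoints will tell me whether the window matters here.

1. I'll purify the phages, since toxins, tailocins or endolysins in a crude lysate might reduce turbidity without any phage multiplication.
2. I'll add 10 µL of phage at 2 × 10⁸ PFU/mL to 200 µL of growing culture at OD600 0.1. That is roughly 0.1 phage per cell for *P. aeruginosa*, and I'll check it for my isolates with viable counts. Every pair and uninfected control goes in triplicate.
3. I'll read every 15 minutes for 24 hours.
4. I'll divide each infected area by that isolate's uninfected area, first up to the control's plateau and then through hour 24. Below 0.8 means sensitive. The long window and cutoff are practical choices, without proof that they give truer host ranges.
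5. I'll note speed separately, as the earliest time the cumulative ratio is below 0.8.
6. I'll look at every plot, because a brief crash followed by regrowth could score negative.
7. I'll spot serial dilutions of 10⁹ PFU/mL stocks on 0.5% top agar and look for single plaques, including for pairs that were negative in liquid. For the two jumbo phages I'll use 0.3%, as firmer agar can hide their plaques. These may grow slowly, and mucoid isolates can overgrow them.

A late drop won't tell me its cause. Even with purified stocks, an induced prophage might be responsible, so I'll label hits without plaques as unconfirmed hosts.

If both windows give the same calls, I can keep the short one for those pairs. If some pairs consistently turn positive only at 24 hours, I'll use that endpoint to choose what I hand over.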